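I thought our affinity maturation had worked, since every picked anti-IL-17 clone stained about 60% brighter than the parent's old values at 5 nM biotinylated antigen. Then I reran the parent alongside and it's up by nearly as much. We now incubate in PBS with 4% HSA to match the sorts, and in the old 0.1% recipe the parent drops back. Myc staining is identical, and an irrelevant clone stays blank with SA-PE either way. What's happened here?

Most of the apparent improvement is a buffer effect. Albumin near blood levels can brighten antigen binders in SA-PE stains while non-binders stay blank, so it mimics improved affinity and a negative control won't catch it. The cause is uncertain: 4% HSA may reduce loss of IL-17 to plastic, favour binding through crowding, or bring in stabilisers that affect the antigen. Your controls argue against altered display or nonspecific staining.

The clones could still be better, because brightness near saturation hides affinity differences. I would do the following:

1. Titrate the parent and clones together in 4% HSA, from about 10 pM to 100 nM. Keep antigen in tenfold excess over displayed sites, allow equilibration, normalise to Myc and compare Kd values, fitting each plateau separately.
2. Stain the parent in both buffers, ideally beside an unrelated IL-17 binder that doesn't bind albumin. A shared rise indicates a general assay effect. To look for the cause, compare ordinary and low-binding plastic throughout. If low-binding plastic narrows the gap, adsorption contributes. Otherwise, try dialysed, pH-matched HSA to separate additives from albumin itself.
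3. Compare off-rates by saturating, washing and chasing with 100-fold excess unlabelled IL-17. This often separates tight binders better, although dimeric IL-17 adds avidity.

If nothing beats the parent, return to an earlier pool and sort with an off-rate chase or antigen below the parent's Kd, setting gates against the parent stained that day in the same buffer.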